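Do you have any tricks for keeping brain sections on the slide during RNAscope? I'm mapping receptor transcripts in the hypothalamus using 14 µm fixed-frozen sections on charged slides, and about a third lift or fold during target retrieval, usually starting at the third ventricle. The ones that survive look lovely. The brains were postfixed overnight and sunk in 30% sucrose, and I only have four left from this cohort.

The most useful fix is to bake and refix the sections before retrieval. Rinse off the OCT in PBS, bake at 60 °C for 30 to 60 minutes, and postfix in cold 4% PFA for 15 minutes. Dehydrate through 50%, 70% and two changes of 100% ethanol, five minutes each, then dry completely. This also works on slides you've already cut.

Next, make retrieval gentler, since bubbles catch the free ventricular edge. Use a steamer or hold the buffer just below boiling for five minutes, and rinse without agitation. After the ethanol dip, dry at 60 °C for another five to ten minutes before protease.

For new sections, use fresh Superfrost Plus slides, or Plus Gold if lifting persists. Check that the ventricle walls lie flat with no trapped air or OCT beneath them, and dry for an hour or two before storing at −80 °C.

Try this on a few spare sections containing ventricle before cutting another brain, using Ppib and dapB probes to check signal and background. If they still lift, skip heat retrieval and test protease alone, although overnight-fixed tissue may give weaker signal.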